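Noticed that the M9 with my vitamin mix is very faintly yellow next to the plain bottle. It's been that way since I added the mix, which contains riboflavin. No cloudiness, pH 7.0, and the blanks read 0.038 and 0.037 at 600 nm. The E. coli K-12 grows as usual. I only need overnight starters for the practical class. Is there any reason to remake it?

No, there's no reason to remake it. Riboflavin is strongly yellow and tints medium even at low concentrations, so a faint colour that appeared when you added the mix is just what you'd expect. It absorbs blue light and essentially nothing at 600 nm, which fits your matching blanks. With clear medium, the right pH and normal growth, the bottle is fine for class starters.

Keep it wrapped in foil or in the dark, ideally in the fridge, because light breaks riboflavin down and can generate peroxide in the medium. Pour off what you need for each session so the main bottle stays clean, and set up your overnights as usual.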